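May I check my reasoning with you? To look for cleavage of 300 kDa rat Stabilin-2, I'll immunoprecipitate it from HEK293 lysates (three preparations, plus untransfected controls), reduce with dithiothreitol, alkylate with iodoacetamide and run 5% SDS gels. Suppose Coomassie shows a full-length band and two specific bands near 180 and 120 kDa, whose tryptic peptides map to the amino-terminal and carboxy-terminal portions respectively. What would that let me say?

That looks like cleavage, since 180 and 120 add up to about 300 and the pieces come from opposite ends. Stabilin-2 is very rich in cysteine, so I do wonder whether incomplete reduction could make one chain run as several bands. But each of those bands would still contain the whole sequence and give peptides from along its length. Leftover disulfides cannot sort amino-terminal peptides into one band and carboxy-terminal peptides into another.

So your reasoning holds. You can say that some of the receptor recovered from these lysates is cleaved into an amino-terminal fragment of about 180 kDa and a carboxy-terminal fragment of about 120 kDa, while some remains intact.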